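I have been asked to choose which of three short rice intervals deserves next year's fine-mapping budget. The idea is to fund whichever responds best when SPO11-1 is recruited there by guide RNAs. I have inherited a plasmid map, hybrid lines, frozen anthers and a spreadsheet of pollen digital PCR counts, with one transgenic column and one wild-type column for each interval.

Before ranking responses, I need to know whether these plants could respond at all. I will check the map for SPO11-1 introns. If the dCas9 fusion uses cDNA, I should expect little stimulation and rebuild from genomic DNA. Either way, I want to see it restore fertility to spo11-1 nulls, with dCas9 alone as the negative control.

The spreadsheet also lacks a column. Each probe set generates false recombinants, possibly as many as the real ones, so raw ratios could simply favor the cleanest assay. I will rerun both hybrids beside combined pollen from their parents. For each interval, I will divide recombinants by genotyped nuclei and compute (transgenic − parental)/(wild type − parental), keeping the raw ratio and propagating all three errors.

Poor expression could also masquerade as an unresponsive locus, so I need protein, individual guide and ChIP-qPCR measurements for each line.

This approach has had uneven success, and perhaps no interval will respond. I will recommend one only after its increase recurs in heterozygous offspring.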